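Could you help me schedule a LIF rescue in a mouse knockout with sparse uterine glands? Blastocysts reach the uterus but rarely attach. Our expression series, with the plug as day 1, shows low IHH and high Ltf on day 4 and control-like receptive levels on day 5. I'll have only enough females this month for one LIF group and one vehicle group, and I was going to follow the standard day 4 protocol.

Try day 5 first. Your markers suggest that receptivity arrives a day late, and in such a uterus LIF can fail on day 4 yet restore attachment on day 5. Whether your line behaves that way still needs testing. Inject LIF or vehicle at 09:00 on day 5, count blue dye sites on day 6, and flush horns without sites for blastocysts. If LIF beats vehicle, assess decidualization separately, matching time since attachment. If attachment stays poor, compare both days against vehicle in your next cohort before concluding that LIF cannot rescue the line.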